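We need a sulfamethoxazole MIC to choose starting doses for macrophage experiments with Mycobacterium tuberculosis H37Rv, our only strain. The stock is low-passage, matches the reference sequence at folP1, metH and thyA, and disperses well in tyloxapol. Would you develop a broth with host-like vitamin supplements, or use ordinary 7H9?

Predicting from a simplified medium can fail when it spares an organism the challenge that exposes a weakness. Mildly auxin-deficient seedlings, for instance, can look normal until grown upright with a dark-to-light shift, for reasons unknown.

In tuberculosis, the known challenge is vitamin B12, absent from 7H9 but apparently available in host cells. It represses the methionine synthase MetE, so strains with defective MetH, such as CDC1551, trap their folate and become far more sulfonamide-sensitive.

Your metH, though, is the functional H37Rv version. With B12 present, MetH takes over folate recycling, so no large shift is expected. Use ordinary 7H9, with twofold dilutions from about 0.03 to 64 µg/mL and the usual drug-free wells, and read at seven days.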